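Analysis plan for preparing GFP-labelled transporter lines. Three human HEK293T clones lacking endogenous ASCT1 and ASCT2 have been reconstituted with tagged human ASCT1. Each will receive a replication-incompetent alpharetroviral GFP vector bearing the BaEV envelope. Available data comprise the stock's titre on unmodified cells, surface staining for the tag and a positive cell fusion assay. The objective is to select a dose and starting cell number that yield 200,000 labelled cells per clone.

Doses will be set from entry measured in each clone. The stock titre chiefly reflects ASCT2, and human ASCT1 alone may lower it by three orders of magnitude, beyond any routine safety margin. Fusion data will be excluded because strong fusion can coexist with minimal entry. Existing evidence covers few clones, so estimates will not be pooled.

1. Each clone, its unrescued knockout and parental cells will be exposed identically at MOIs of 0.3, 1, 3 and 10.
2. Acquisition will target 100 positives, which requires about 200,000 events at a frequency of 0.05%.
3. Knockout background will be subtracted to give f. Values indistinguishable from background will be reported as unresolved.
4. Efficiency will be calculated as r = −ln(1 − f)/MOI, with predictions restricted to the tested range.
5. Sort input will equal 200,000/(f × recovery), provisionally taking recovery as 0.5.

If input exceeds our limit of 50 million cells per clone, meaning f is below 0.8%, labelling will switch to a VSV-G vector.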